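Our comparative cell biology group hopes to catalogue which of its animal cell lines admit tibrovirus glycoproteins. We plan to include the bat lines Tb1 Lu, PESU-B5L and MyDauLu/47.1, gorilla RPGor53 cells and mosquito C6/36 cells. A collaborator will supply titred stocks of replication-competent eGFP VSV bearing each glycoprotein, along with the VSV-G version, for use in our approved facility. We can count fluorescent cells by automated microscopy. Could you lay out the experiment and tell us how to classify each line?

Give every line every envelope, whatever it does with VSV-G. This matters most because Tb1 Lu and RPGor53 resist VSV-G while admitting other envelopes on this core. Using VSV-G as an entrance test would remove two usable lines from your five. Each also resists at least one tibrovirus glycoprotein, so a partial set could leave you with the wrong impression.

1. Plate each line in its usual growth conditions, with replicate wells for every virus and virus-free wells for background. Include a reference line known to be susceptible, so that you can tell a resistant line from a failed stock.

2. Add each virus at MOI 3, using the same stocks throughout.

3. Image at 24 hours and again at 72 hours. Signal is delayed in C6/36 cells, so an early reading alone can mislead.

4. Set each line's fluorescence threshold from its own background wells. For each envelope and time, calculate 100 × fluorescent cells ÷ all cells counted.

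5. Classify a line as usable if any envelope infects it strongly. A strong VSV-G signal is enough to show that it supports the core, and so is a strong signal from any other envelope. If VSV-G infects only the reference while another envelope lights up the test line, keep that line.

6. Classify lines with only faint signals or none as unresolved. Expect this for PESU-B5L and MyDauLu/47.1, where a block after entry is possible but unproven. The trace that Sweetwater Branch virus G gives in PESU-B5L does not settle the matter.

7. Describe positives as supporting glycoprotein-mediated reporter infection. Green cells do not show that the parent tibrovirus replicates in them.

Publish the catalogue as percentages, with VSV-G in an adjacent column. Ratios to VSV-G would give Tb1 Lu and RPGor53 inflated scores, so leave all values undivided.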